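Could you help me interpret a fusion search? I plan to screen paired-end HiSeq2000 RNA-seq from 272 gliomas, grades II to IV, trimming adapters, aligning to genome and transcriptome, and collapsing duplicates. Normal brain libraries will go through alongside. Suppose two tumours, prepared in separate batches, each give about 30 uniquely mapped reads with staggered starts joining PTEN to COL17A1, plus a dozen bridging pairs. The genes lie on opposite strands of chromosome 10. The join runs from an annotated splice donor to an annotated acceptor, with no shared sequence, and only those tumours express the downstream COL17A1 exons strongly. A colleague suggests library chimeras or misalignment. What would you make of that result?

I'd first ask whether library chimeras could produce this pattern. Random ligation joins fragments at arbitrary positions, while template switching favours shared sequence. Here the join falls exactly on annotated splice sites without homology. About 30 staggered reads after duplicate removal imply many independent molecules, so the same accident would have to recur dozens of times in two separate batches while sparing the other tumours. That is very unlikely.

Could it be misalignment? That usually needs paralogy, repeats or short anchors. Unique mapping, varied read positions and a dozen bridging pairs argue against it. Nor would a misplaced junction explain strong expression of the downstream COL17A1 exons in just these tumours, whereas transcription from the PTEN promoter would.

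The opposite strands also exclude simple read-through and point towards an inversion or a more complex rearrangement.

I would read this as a real, recurrent PTEN–COL17A1 fusion transcript. I'd confirm it by junction RT-PCR and Sanger sequencing on freshly extracted RNA, then look for the DNA breakpoints. I'd also check the reading frame and retained PTEN exons, because its significance could lie in PTEN disruption, COL17A1 activation or both.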